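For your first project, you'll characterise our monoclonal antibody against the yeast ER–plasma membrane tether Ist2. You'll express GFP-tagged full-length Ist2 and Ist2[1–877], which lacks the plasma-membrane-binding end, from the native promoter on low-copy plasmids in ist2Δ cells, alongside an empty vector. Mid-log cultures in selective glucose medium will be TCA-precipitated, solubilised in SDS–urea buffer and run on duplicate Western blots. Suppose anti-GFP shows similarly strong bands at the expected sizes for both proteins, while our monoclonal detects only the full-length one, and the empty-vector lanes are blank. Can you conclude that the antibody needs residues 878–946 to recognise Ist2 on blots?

I need to decide whether the missing band reflects the missing residues or something else about the truncated sample. Poor expression, degradation or inefficient extraction would be my first suspects, especially for a multipass membrane protein. But anti-GFP shows similarly strong bands at the expected sizes, so comparable amounts of both proteins reach the membrane. The blank empty-vector lanes tie the signals to the constructs, and the monoclonal can't simply be seeing GFP, since both fusions carry it. Duplicate blots leave room for a transfer fault, but it would have to erase one band while sparing a similarly sized one on the same membrane.

The truncation also changes where Ist2 lives. Without its plasma-membrane-binding end, it should lose its cortical enrichment and spread through the ER. That could alter its partners or folding, but TCA precipitation followed by SDS and urea should remove those differences before the antibody meets it.

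Covalent modifications would survive, though, and TCA preserves phosphorylation well. Cortical Ist2 might encounter kinases that the truncated protein misses, so an upstream epitope could be modified differently in the two samples. For that to explain my result, the antibody would have to be strictly sensitive to the modification, and essentially the whole truncated population would have to be in the unrecognised state. Nothing here suggests either condition, whereas losing part of a linear epitope readily explains an all-or-none result. Even in that less likely case, recognition of the yeast-made protein would still depend on the deleted region, albeit indirectly.

The epitope could also straddle residue 877, but then it would again need some of the deleted residues. These possibilities limit how precisely I can place the binding site without undermining the requirement I am testing.

So yes, I can conclude with little risk that the antibody needs sequence within residues 878–946 to recognise yeast-expressed Ist2 on these blots. The epitope probably lies in or overlaps that stretch, although I haven't shown that the stretch alone is sufficient.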